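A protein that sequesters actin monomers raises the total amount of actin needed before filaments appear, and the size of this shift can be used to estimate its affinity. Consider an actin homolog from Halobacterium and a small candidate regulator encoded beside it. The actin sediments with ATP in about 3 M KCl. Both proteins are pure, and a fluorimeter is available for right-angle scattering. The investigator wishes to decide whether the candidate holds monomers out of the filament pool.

Most workers would first add ATP to actin, with and without the candidate, and watch for a rise over several minutes. However, a haloarchaeal actin that sediments well may remain at the scattering baseline for hours. A flat trace then says nothing about inhibition. The essential remedy is to make the actin alone detectable with a crowding agent, which probably collects small filaments into bundles that scatter strongly.

Begin by quantifying both proteins, using BCA for any that lacks tryptophan. Obtain a reference without crowder by incubating an actin series with 2.5 mM MgATP for three hours at 37 °C and centrifuging at about 436,000 × g for 30 minutes. The x-intercept of pelleted against total actin estimates the critical concentration, Cc.

Transfer fresh protein into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES (pH 7), 0.2 mM EGTA and 0.5 mM TCEP. Compare the highest actin concentration in the presence and absence of 17.6% PEG 8000, initiating with 3 mM MgATP. Run ADP and protein-free mixtures in parallel. Keep account of the final KCl and inspect for crystals, since PEG reduces its solubility. These conditions derive from only one protein, so vary the PEG until ATP stands clearly above a near-background ADP control. Dispense with it if the uncrowded signal is good.

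Next, prepare series bracketing the reference Cc, with and without the candidate, at identical PEG concentrations. Include the candidate alone. After three hours at 37 °C, measure at 90° and 315 nm, and remeasure selected tubes later to verify the plateau. Subtract PEG-matched blanks and fit I = b + m·max(0, C − Cc), where C is total actin, b the baseline and m the slope.

A higher apparent Cc with the candidate is consistent with sequestration, although end capping can also raise it. Confirm the shift by PEG-free pelleting, because crowding alters equilibria, and test monomer binding directly. Bundles formed in PEG cannot establish how the regulator affects turnover in cells.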